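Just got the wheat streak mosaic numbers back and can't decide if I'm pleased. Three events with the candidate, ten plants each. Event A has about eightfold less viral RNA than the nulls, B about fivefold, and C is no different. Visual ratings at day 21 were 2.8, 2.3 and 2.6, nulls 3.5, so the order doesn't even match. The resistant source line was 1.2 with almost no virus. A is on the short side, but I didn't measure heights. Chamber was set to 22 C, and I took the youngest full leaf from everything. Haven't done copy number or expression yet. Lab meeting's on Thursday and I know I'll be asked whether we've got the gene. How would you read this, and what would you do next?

I'd be cautiously pleased. On Thursday, I'd say, "Two of three events have five- to eightfold less viral RNA, which supports the candidate, but none matches the source, and expression and a repeat are pending."

The mismatched order wouldn't bother me, since ratings of 2.3 to 2.8 may be indistinguishable with ten plants. A single rating can also understate protection when one symptom eases and another persists, so if stunting counted towards yours, A may have been marked down for its height. C matters more, because it looks better than the nulls without having less virus, so some of the visual benefit could be noise or background. The gap to the source could reflect weak expression, segregating transgenes or a second gene that you haven't transferred. The right gene may give only part of the source's protection, so judge it against the nulls.

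I'd go in this order:

1. Before Thursday, plot individual plants and analyse normalised Ct values, comparing each event with its own null siblings if you have them. Confirm that every plant carries the transgene, and check for inoculation escapes, which could drive those means.
2. Measure candidate expression in the RNA you already have, with DNase treatment, no-RT controls and the source line. If C is silent and A and B express, the case gets much stronger. If C expresses equally well, check that its transgene is intact and be more guarded.
3. Measure heights now, score leaf streaking on its own and get copy number. Your symptoms may or may not respond differently, so see which tracks viral RNA. A's shortness could come from the insertion, tissue culture, transgene activity or the virus, and altered growth can itself affect titre. Uninoculated plants will show whether it depends on infection.
4. Repeat with 15 to 20 plants per event, ideally homozygous, plus matched nulls, mocks and the source. Randomise, score blind and sample the same numbered leaf at days 14 and 21. Keep streaking and stunting as separate scores against each event's mocks, and choose your main symptom beforehand.
5. Include 18 C alongside 22 C, and log the actual temperature. Wsm1 and Wsm2 are temperature sensitive, and although your source held up, a weakly expressing event might not.

For proof, I'd start more events and a knockout in the resistant source. Protection that tracks expression, even if partial, together with loss of resistance in the knockout, would let you say you've got the gene.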